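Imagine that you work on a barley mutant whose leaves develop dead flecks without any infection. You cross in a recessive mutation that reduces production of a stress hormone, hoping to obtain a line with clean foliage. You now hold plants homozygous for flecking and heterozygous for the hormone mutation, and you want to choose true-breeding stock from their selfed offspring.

Look at those parents first, beside the flecked line, under conditions that reliably cause flecking. If they stay clean, suspect that one copy suppresses it. An allele that is recessive for one trait can be dominant for another, as sid2 is for lesion suppression in Arabidopsis atips1. Barley may differ, which is why you look.

With dominant suppression, three quarters of the offspring will be clean, but only a third of those will breed true. Choosing by eye would mostly give you heterozygotes, so genotype each plant you keep.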